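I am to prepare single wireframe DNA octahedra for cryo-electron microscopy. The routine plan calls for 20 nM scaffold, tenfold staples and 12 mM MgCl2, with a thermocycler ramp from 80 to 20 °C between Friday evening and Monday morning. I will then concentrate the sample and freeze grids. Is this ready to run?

That ramp is generous, and I see no comparison with anything shorter. Output often peaks at moderate treatment, because competing processes catch up. Lysine hydrochloride, used to quench glutaraldehyde, forms coloured product more slowly in large excess, probably because of its accompanying salt. My excess is warm time, which could clump finished cages and make me blame the design.

Multilayer origami can fold within 1–4 hours in a narrow window, sometimes above 60 °C, and longer warming apparently adds mostly aggregates. For wireframes that is only my suspicion. I'll first record light scattering at each degree for 30 minutes while cooling. Then I'll anneal only where it climbs, long enough to plateau, and chill promptly. Beside the weekend product on a gel, that sample should show fewer slow bands if I'm right.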